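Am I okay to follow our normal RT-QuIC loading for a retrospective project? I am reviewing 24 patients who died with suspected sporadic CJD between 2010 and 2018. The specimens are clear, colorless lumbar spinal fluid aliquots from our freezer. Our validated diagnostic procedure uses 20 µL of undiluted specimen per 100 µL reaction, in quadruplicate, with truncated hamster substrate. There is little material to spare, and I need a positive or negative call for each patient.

Yes, load them undiluted as your procedure says.

Heavy loading of archival material becomes a concern when the specimen is brain recovered from formalin-fixed paraffin blocks. There, negatives sometimes react at high tissue concentrations, and sectioning can pass seeds from one case to the next, so people cut with new blades and validate one dilution for calling. You have spinal fluid, which involves neither dewaxed homogenate nor a microtome. It also contains very little seed, so borrowing a brain dilution could turn true positives into negatives.

Here is how I would run it.

1. Thaw one aliquot per patient, mix gently, and work under your usual prion precautions. Check the collection records for blood contamination, which can inhibit the reaction, although the appearance of yours is reassuring.
2. Make up the standard spinal fluid reaction mix using a substrate batch that has passed quality control.
3. Dispense 80 µL per well and add 20 µL of fluid to each of four wells, with a new filter tip every time. Each patient uses 80 µL, so reserve the same again if you can.
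4. Put your regular positive and negative controls on every plate.
5. Seal the plate and keep the temperature, shaking, gain and run length at their validated values.
6. Once the controls pass, apply your existing fluorescence cutoff. Under the common rule, two or more wells crossing within the allowed time make a positive, and none crossing makes a negative.
7. Retest any patient with exactly one reactive well and resolve the result by your written repeat rule. If there is too little fluid left, record it as indeterminate.

When you write up, note that a negative fluid result does not completely exclude prion disease, and compare your calls with any autopsy findings. Nothing you describe calls for a new loading scheme.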